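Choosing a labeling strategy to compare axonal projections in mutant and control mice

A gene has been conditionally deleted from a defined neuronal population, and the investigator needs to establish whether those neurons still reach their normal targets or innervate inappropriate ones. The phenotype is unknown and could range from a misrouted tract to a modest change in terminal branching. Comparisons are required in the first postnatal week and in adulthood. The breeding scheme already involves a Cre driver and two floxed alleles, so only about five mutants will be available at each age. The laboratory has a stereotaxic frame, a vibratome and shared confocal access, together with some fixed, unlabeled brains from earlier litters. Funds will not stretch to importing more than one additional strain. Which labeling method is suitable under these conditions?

I would import a Cre-dependent membrane GFP reporter, preferably Tau-lox-STOP-lox-mGFP-IRES-nLacZ. It labels tracts and terminals at both ages, can reveal unexpected targets, and avoids injection variability, which matters with five mutants. Its nuclear marker also helps distinguish missing neurons from missing axons. Tau is on chromosome 11, so choose mTmG, on chromosome 6, if linkage would complicate breeding.

Allow about two extra generations, carry the reporter on the floxed parent, and use Cre-positive heterozygous littermates as controls. Perfuse with 4% paraformaldehyde, cut serial 60 to 100 µm vibratome sections, and stain for GFP. Survey the whole brain blind to genotype, then measure axon density in matched confocal stacks, treating each animal as one replicate. Five animals should reveal misrouting but may miss modest branching changes.

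A reporter can show the main tract clearly yet miss thin or scattered axons elsewhere. Stained membrane GFP may miss fewer, but check before calling a projection absent: give the adults a generous unilateral injection of a strong Cre-dependent AAV with a distinct label, and search targets as well as tracts on both sides.

Check the driver's expression history before ordering, because every neuron that has expressed Cre will be labeled. If that pattern is broad, local injection of a Cre-dependent membrane GFP AAV is better than the reporter. Allow three to four weeks for either virus in adults. Diluted virus also resolves individual arbors (use red alongside the Tau reporter), but expression is too slow for the first few postnatal days.

While breeding, place DiI crystals in the source region of the fixed brains, if their genotypes are known. It is not Cre-specific and works poorly in adults, but two to four weeks at 37°C can expose gross misrouting in neonates.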